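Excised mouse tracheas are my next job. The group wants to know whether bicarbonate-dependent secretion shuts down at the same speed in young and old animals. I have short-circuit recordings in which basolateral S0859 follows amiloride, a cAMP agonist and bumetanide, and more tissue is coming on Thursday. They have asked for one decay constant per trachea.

S0859 can briefly push current upward, possibly through calcium-activated chloride channels, so fitting from addition could misstate the speed. I will time that rise in CFTR-blocked tissue at both ages and start my fits after it ends.

CaCCinh-A01 is an option only if it removes the rise and preserves the cAMP response. In mouse trachea it may fail both tests.

I will subtract the blocked response only if it returns to baseline, since a lasting fall is real inhibition. If the rise obscures most of the decline, I will compare plateaus.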